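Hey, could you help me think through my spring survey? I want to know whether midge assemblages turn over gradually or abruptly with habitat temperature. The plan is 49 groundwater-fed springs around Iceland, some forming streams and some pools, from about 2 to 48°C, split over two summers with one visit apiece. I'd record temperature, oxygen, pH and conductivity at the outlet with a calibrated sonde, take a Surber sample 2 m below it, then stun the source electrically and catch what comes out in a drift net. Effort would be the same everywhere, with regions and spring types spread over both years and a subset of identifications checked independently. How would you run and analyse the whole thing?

The catch reflects both which larvae live in a spring and how readily they are collected. One summer reading could misplace a spring thermally, but reshaping a 46°C gradient would take errors of many degrees. Groundwater outlets typically vary by only a degree or two annually, so one visit suffices. Hot outflows and sluggish pools can differ more at 2 m, so temperature should also be recorded beside the Surber.

Weak flow in pools could reduce capture and mimic turnover if pools cluster at particular temperatures. With both types spread along the gradient, this should mainly affect counts, and sweeping water into the nets by hand will limit it. If temperature were irrelevant, composition would show no thermal trend after allowing for type, region and chemistry.

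The plan is sound. Cover the warm end well, sample from downstream upwards, and analyse the two methods separately, with springs as the replicates. Ordinate relative abundances, then test temperature after type, region, year and chemistry, remembering that oxygen covaries with it. Compare smooth and change-point models for common taxa, and separate species replacement from simple loss. Several taxa changing at one temperature would support abrupt turnover, whereas staggered changes would support gradual turnover.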